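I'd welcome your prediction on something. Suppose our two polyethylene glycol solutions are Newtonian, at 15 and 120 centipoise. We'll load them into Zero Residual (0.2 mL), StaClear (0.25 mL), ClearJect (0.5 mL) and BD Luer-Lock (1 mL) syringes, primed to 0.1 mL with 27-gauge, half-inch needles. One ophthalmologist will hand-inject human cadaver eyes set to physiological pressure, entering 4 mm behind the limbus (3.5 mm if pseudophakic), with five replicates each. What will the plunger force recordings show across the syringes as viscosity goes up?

If these recordings misled you despite matched needles and eye pressures, I would look first at injection speed. Viscous force scales with flow rate, and a hand slows down against resistance. Assuming a 0.21 mm needle bore and 0.1 mL over five seconds, I roughly estimate 80 kPa at 15 centipoise and 640 kPa at 120. Reversing that would take more than eightfold slowing, which is unlikely. Moderate slowing could narrow the gaps or swap similar syringes, so read durations from the traces.

The eyes matter much less. Physiological pressure is about 2 kPa, and even a rise to 10 kPa adds under 0.2 N on the widest plunger. Lens status and the half-millimetre change in entry point barely affect needle resistance.

Expect force to rise with viscosity in every syringe, most steeply in the widest barrels, because it equals pressure times plunger area plus friction. The BD should be at or near the top, at roughly 1.5 N and 11 N plus friction at that speed, with Zero Residual and StaClear lowest. ClearJect should be intermediate or close to the BD, depending on its actual bore. Friction and slower pushing will probably keep the increases below eightfold.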